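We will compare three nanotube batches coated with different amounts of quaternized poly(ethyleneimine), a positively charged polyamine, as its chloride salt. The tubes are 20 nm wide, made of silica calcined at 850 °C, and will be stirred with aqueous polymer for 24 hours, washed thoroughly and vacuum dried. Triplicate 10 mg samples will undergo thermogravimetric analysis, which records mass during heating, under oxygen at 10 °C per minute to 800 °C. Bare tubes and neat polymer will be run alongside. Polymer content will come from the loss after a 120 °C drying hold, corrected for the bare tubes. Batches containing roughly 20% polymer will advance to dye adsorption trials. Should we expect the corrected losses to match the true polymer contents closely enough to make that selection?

Twenty percent of a 10 mg sample is 2 mg, far above ordinary balance drift, so the weighing itself is comfortable. What matters is whether all the polymer leaves, and whether anything else leaves with it that the bare tubes fail to account for.

Could the coating leave a residue? Quaternary ammonium chlorides decompose into volatile products such as amines, alkyl chlorides and hydrogen chloride. There is no metal counterion to form ash, and any char should burn in oxygen well before 800 °C. The neat polymer run will show whether removal is complete.

Would retained water count as polymer? The salt is hygroscopic, but vacuum drying followed by the 120 °C hold should remove most of it. Even if the coating retained water equal to 5% of its mass, that would add only one percentage point at the target loading.

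Is the bare silica a fair blank? I am least sure of this, because calcination removes surface hydroxyl groups, and a day in aqueous polymer can restore some. They would leave as water during heating and be counted as coating. How much could that be? Taking an illustrative area of 300 square metres per gram and full coverage of about five hydroxyls per square nanometre gives 2.5 millimoles per gram. Two hydroxyls release one water molecule, so the loss is about 22 mg per gram, or under two points in a sample that is 80% silica. That assumes complete rehydroxylation and none in the blank, so the real error is probably smaller, and similar across batches.

Could the tubes themselves decompose? They have already been heated to 850 °C, and silica is neither volatile nor oxidisable under these conditions.

I expect the corrected losses to fall within about two percentage points of the true contents, and I am fairly confident that is close enough to select batches at roughly 20%. The analysis can proceed as described.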